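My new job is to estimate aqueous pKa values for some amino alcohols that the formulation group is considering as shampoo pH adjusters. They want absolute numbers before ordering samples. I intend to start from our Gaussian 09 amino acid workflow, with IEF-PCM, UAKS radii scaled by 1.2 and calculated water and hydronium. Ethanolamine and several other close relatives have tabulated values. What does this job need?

I shouldn't borrow that workflow on trust. On free amino acids in water, it overestimates unfitted pKa values by around two units on average. For those compounds, D-PCM with explicit escaped-charge compensation gets rid of most of the bias and trims root-mean-square error by about 0.5–1 unit. Amino alcohols lie outside the territory where that is known, so I need the tabulated relatives to choose my model.

I'll first agree with the formulators on how much error they can tolerate. Even amino acids retain errors near two units after the switch, which could be too coarse for choosing an ingredient.

Next I'll find the lowest conformers of the protonated and neutral forms of several relatives, optimizing with IEF-PCM and `6-31+G*`.

Each structure then gets two single points at M06-2X/`6-311++G**`. I'll pass over `6-311++G(2df,2pd)`, which usually worsens amino acid results, and ωB97X-D, which puts compensated D-PCM behind IEF-PCM for them. One job will use `SCRF=(DPCM,Solvent=Water,G03Defaults,Read)`, followed by `ICOMP=4`, `Radii=UAKS`, `Alpha=1.2` and `Surface=SES` in the PCM block. I must check every D-PCM input for `ICOMP=4`, since otherwise I won't be testing the version that helps. The other job will use IEF-PCM with otherwise matching settings.

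Water and hydronium need their own runs under each model. For each series I'll form ΔG = G(amine) + G(hydronium) − G(protonated amine) − G(water), then pKa = ΔG/(2.303RT) − 1.74.

Comparing those numbers with the tables will pick a model without revealing where its errors come from. If compensated D-PCM wins and falls within our tolerance, I'll run the candidates with it. If IEF-PCM is within tolerance and D-PCM does no better, I'll keep IEF-PCM. If both fail, I'll fit an offset to the relatives using IEF-PCM and judge the remaining errors against the same tolerance.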